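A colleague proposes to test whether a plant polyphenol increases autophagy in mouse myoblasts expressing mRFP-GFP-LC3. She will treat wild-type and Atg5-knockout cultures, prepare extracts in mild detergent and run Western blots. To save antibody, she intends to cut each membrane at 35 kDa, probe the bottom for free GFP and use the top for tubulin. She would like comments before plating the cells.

The most important change is to keep the membrane whole until she knows which fragment to measure. Her cut could put the informative band on the piece that never meets the GFP antibody.

In Dictyostelium treated with NH4Cl, an mRFPmars-GFP-ATG8a reporter is cleaved to a joined RFP-GFP unit, and free GFP is not detected. Strains without ATG12 or ATG16 make less of that unit. The likely explanation is that it survives digestion in autolysosomes, although cleavage in other places or during lysis could contribute. Whether her construct behaves this way in myoblasts is unsettled, so she should begin with a pilot.

1. Choose wild-type and Atg5-knockout cultures with similar reporter expression, so that unequal supply does not mimic unequal cleavage.

2. Grow each with and without NH4Cl. Use a dose appropriate for myoblasts, without assuming that the amoeba regimen transfers.

3. Lyse directly in hot SDS buffer to limit proteolysis in the extract.

4. Retain 20–100 kDa and probe for GFP, RFP and tubulin, detecting tubulin separately because it runs close to the joined unit. Depending on linkers, expect intact reporter near 70 kDa, any RFP-GFP near 54 kDa and any free GFP near 26 kDa. The joined unit should react with both fluorophore antibodies.

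5. Repeat the pilot independently. Accept a fragment only if it consistently increases with NH4Cl, and does so more in wild type than in the knockout.

Passing shows that a fragment responds as an autophagy readout should. It does not reveal where the reporter is cut.

She can then test the polyphenol with identically treated wild-type and knockout controls. If free GFP passes, her original readout stands. If the joined unit passes, she should quantify that. If neither passes, she should answer the question by imaging or another flux assay.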